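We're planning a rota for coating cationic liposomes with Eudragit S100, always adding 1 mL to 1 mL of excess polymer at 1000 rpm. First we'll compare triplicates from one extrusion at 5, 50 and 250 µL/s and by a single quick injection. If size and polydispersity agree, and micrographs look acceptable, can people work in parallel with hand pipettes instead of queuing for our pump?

**Best answer:** Differences between starting vesicles won't blur your comparison, since they all come from one extrusion. I would look harder at declaring a variable irrelevant because several settings agree. That fails when every setting is too slow to outrun a competing process.

In this kind of coating, gradual feeds can all aggregate alike, probably because vesicles that have already turned negative capture positive newcomers. A series confined to such feeds would miss the benefit of going faster.

Yours, however, extends to a four-second addition and a single shot into well-stirred excess polymer. If even those bring no improvement, you have met the condition for accepting that rate is unimportant in this formulation at this scale. Draw up the rota with hand pipettes and your normal replication.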